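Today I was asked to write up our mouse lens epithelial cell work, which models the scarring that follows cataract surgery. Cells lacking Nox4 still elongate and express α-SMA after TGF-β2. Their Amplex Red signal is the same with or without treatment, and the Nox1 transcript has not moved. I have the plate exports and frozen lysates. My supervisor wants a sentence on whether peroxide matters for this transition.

I cannot write that sentence until I know whether the unchanging signal is low or high. A Nox4 knockout can stop responding to TGF-β while producing more resting peroxide than controls, with NOX1 supplying it.

From the exports and protein assays, I will work out H₂O₂ per mg protein per hour and compare treated and untreated knockouts directly with both control groups. The lysates will go on blots for p22phox, NOXO1, NOXA1 and RAC1. An unmoved Nox1 transcript says little about activity, and p22phox can rise alongside it as a suspected, though unproven, driver.

If output is high, I will knock down Nox1 transiently in the knockout, since permanent double deletion might fail. I need peroxide and α-SMA induction to decline together. Before claiming redundancy, I will also compare individual and joint knockdowns in unedited cells and a second line.

Lens cells may behave differently, as findings vary across labs, so these checks must decide. Today's sentence is simply that losing Nox4 did not suffice to prevent the transition.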